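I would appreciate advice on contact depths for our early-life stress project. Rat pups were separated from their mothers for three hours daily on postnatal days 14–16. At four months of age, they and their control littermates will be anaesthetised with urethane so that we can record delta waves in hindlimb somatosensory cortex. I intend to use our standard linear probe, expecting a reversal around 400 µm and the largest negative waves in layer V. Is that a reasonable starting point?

Yes, keep your standard arrangement. Those landmarks fail when the recording itself is made at about two weeks of age. Middle-layer synaptic currents are still weak then, so the reversal sits around 750–900 µm and the strongest negativity is in layer VI. Your rats were separated at that age but will be recorded at four months, long after the middle-layer sinks have developed. Adult expectations are the appropriate ones.

Insert the probe perpendicular to the surface so that it spans the cortex, note which contact is at the pia, and place the reference in the neck. Calculate delta power on each channel as the mean squared voltage between 0.5 and 3 Hz. You should find a sharp minimum near 400 µm, in layers II–III, with positive waves above it and negative waves below that grow to a maximum in layer V.

Use the same placement and urethane dose in both groups, and mark the tracks as you normally would. You can then compare delta power at matching depths, with no need for a deeper target or an age correction.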